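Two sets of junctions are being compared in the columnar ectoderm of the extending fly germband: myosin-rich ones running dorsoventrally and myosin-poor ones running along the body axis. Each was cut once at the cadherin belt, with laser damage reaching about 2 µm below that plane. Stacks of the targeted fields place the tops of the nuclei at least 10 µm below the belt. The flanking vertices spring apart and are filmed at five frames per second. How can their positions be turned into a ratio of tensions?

The natural first move is to compare initial recoil speeds, and here that is correct. Outward movement needs more scrutiny in flat, overlapping sheets such as the amnioserosa, where nuclei lie just beneath junctions and hitting one is associated with motion that mimics tension. In these cells, the damage ends some 8 µm short of the nearest nucleus, so the ordinary derivation applies.

1. Before the cut, each vertex is approximately in force balance. The junction pulls on it with tension T, and the surrounding tissue pulls equally in the opposite direction.

2. Cutting removes the junction's pull. Let L(t) be the distance between the vertices, and define the extra separation as x(t) = L(t) − L(0).

3. Represent the surroundings by an effective drag ζ and stiffness k. Inertia is negligible at this scale, so ζ dx/dt = T − kx.

4. With x(0) = 0, the solution is x(t) = A(1 − exp(−t/τ)), where A = T/k and τ = ζ/k.

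5. Differentiating at t = 0 gives the initial speed, v₀ = A/τ = T/ζ. Stiffness drops out, which makes this speed more useful than the final separation.

6. Track both vertices in each movie and fit A and τ, using only frames before wound contraction begins. If no plateau is visible, estimate v₀ from the slope over the earliest frames. Confirm that uncut junctions change little over the same interval.

7. Average v₀ for each junction class within each embryo, then across embryos. Provided drag is similar for the two classes, T(rich)/T(poor) = v₀(rich)/v₀(poor). Resample embryos to obtain a confidence interval.

Report this ratio as relative tension, since absolute forces would require an independent value of ζ. The existing movies are sufficient, and faster recoil can be read in the usual way as greater tension.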